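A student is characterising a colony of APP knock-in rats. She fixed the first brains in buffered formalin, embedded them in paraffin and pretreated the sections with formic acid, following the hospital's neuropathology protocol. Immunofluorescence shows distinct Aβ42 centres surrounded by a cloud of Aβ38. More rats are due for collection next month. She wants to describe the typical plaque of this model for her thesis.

Fix the next brains in Bouin's fluid, and put one hemisphere from a few rats in paraformaldehyde (PFA) for comparison, before describing any plaque as diffuse.

**1. Why is the hospital protocol not enough?**

Human plaques tolerate it, but rodent plaques may not. In APP knock-in mice, PFA followed by formic acid can smear Aβ38 or leave it undetectable, while Bouin's or Davidson's fluid gives solid plaques. Buffered formalin probably behaves like PFA. One unproven explanation is that quickly formed deposits are fixed too weakly to survive the acid. Her distinct Aβ42 centres offer no reassurance, because that stain changes little with fixative.

**2. How should she prepare the tissue?**

She should combine 15 parts saturated aqueous picric acid, 5 parts 37% formaldehyde and 1 part glacial acetic acid, never letting the picric acid dry, since it becomes explosive. After saline perfusion, the tissue goes straight into fixative for a day. Twenty volumes at room temperature is a reasonable start. Anything needed for DNA or RNA must be kept out of this acidic mixture.

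Next come one-hour baths of 70%, 80% and 90% ethanol, absolute ethanol three times and xylene three times. She embeds, cuts at about 6 µm, dewaxes and gives four minutes in 98% formic acid. Citrate autoclaving is a poor replacement. She then stains with an N-terminal Aβ antibody and double-labels Aβ38 and Aβ42. Adjacent sections get thioflavin S, without formic acid, to confirm dense cores.

**3. What may she conclude?**

The evidence is qualitative and comes from two mouse lines, so this is a pilot in rats, and she should check that their larger hemispheres fix throughout. She compares each rat's halves under identical imaging settings. If the cloud becomes a solid deposit in Bouin's, it cannot be called a trait of the model. If it persists, a biological reading gains support. Until then, her formalin images show possibly artefactual diffuseness.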